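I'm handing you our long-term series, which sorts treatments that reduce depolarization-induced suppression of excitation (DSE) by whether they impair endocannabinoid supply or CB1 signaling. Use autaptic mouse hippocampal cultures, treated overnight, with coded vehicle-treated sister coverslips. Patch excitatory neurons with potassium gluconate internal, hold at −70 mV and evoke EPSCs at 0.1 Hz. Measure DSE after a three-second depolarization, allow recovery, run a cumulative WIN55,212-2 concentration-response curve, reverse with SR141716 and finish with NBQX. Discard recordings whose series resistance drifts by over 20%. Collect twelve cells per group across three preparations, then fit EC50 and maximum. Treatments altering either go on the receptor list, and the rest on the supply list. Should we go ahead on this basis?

DSE depends on 2-AG being made after calcium entry, escaping breakdown, reaching presynaptic CB1 and activating it. WIN55,212-2 bypasses the early steps, which makes it a useful probe, but it also substitutes a chemically different agonist. The sorting rule assumes that any receptor defect affecting 2-AG will also affect WIN.

Receptor reserve could conceal a loss of receptors at a saturating dose, but a full curve should usually reveal that as an EC50 shift. Rundown could imitate inhibition, but SR141716 reversal and the sister coverslips address it. NBQX confirms the identity of the current, and the series resistance limit guards against recording drift. Desensitization during cumulative dosing may influence the fit, but it is unlikely to undermine a matched comparison.

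Agonist dependence is harder to dismiss. Allosteric modulators, receptor-associated proteins and changes in coupling can weaken the response to 2-AG while largely sparing WIN, though findings on such sparing are mixed across laboratories. Such a treatment would reduce DSE, leave both fitted parameters unchanged and enter the supply list despite acting at the receptor. Because that list is filled by exclusion, nothing in the series would expose the error. Faster 2-AG breakdown would also spare WIN, and would be indistinguishable from reduced synthesis.

Go ahead only with two changes. First, add a concentration-response curve for freshly prepared 2-AG, applied and washed out before WIN, which clears poorly. Reduced DSE with demonstrably preserved responses to both agonists would then support a supply defect, while a weakened WIN response would support impaired signaling at or downstream of CB1. Second, where only the 2-AG response weakens, repeat that curve with its breakdown inhibited in both groups. Rescue would favor increased clearance, whereas a persistent deficit would favor an agonist-selective receptor effect. The present rule very likely permits misclassification, although its frequency is unknown, so existing supply assignments remain provisional.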